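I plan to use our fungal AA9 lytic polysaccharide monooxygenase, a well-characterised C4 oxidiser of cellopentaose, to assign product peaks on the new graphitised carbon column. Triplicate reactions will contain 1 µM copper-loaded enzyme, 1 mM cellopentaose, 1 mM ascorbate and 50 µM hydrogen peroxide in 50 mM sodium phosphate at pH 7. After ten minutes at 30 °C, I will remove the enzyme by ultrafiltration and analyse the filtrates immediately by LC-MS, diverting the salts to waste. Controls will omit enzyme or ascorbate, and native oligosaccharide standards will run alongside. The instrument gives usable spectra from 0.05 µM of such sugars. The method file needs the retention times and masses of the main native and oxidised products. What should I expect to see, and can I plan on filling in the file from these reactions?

Each cut by a C4 oxidiser gives one native fragment and one fragment oxidised at its non-reducing end. From cellopentaose, you should mainly get cellotriose with oxidised cellobiose, and cellobiose with oxidised cellotriose, in proportions set by how your enzyme binds. The peroxide can support about 50 µM of cleavage, with perhaps a little more from oxygen and ascorbate, so most of the substrate will remain.

That modest conversion is ample. Even if only a tenth of the peroxide were used productively, you would have 5 µM of product pairs, a hundred times your usable limit. Peroxide can damage these enzymes, but you need only fifty turnovers, and abundant substrate protects the copper site. There is room for both some inactivation and weaker ionisation of the oxidised sugars.

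Will the products reach the detector intact? They are small and soluble, so they will pass through the filter. C4-oxidised sugars degrade in strong alkali, but yours are made at pH 7 and analysed immediately. Graphitised carbon ordinarily retains disaccharides beyond the salt front, and your cellobiose standard will show where the diversion must end. Native and oxidised products may overlap, but their masses separate them, while the controls will expose any short sugars already in the substrate.

The 4-keto products equilibrate with their hydrates in water, so look for masses both 2 below and 16 above the native sugar. As sodium adducts, cellobiose should appear at m/z 365.11, with its oxidised forms at 363.09 and 381.10. Cellotriose should appear at 527.16, with its oxidised forms at 525.14 and 543.15, and cellopentaose at 851.26. Anomers may broaden or split the peaks. Potassium adducts of native sugars share the hydrates' nominal masses, so compare those signals with your standards when assigning them.

Yes, you can plan on filling in the file from these reactions. I am confident that the main products will be measurable, though their proportions and retention times must come from the run, and I would make no changes to it.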